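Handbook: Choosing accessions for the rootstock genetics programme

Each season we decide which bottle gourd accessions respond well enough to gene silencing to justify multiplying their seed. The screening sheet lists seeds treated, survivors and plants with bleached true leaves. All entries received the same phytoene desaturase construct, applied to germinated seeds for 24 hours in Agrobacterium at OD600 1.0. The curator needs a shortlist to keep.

A full day at OD600 1.0 is a heavy exposure for seeds. It can depress silencing roughly fourfold, making good accessions look unresponsive.

1. Retest at 0.4 before rejecting anything, because long soaks favour dilute bacteria. Use stock volume = final volume × 0.4 ÷ stock OD600.
2. Soak for one day without vacuum or additives, since that can suffice.
3. Replicate across 0.2–1.0, because each accession's optimum is uncertain. Matching empty vectors reveal lookalike injury.
4. Rank by usable silenced seedlings per seed at each accession's best density, so that overdosing cannot decide the shortlist.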